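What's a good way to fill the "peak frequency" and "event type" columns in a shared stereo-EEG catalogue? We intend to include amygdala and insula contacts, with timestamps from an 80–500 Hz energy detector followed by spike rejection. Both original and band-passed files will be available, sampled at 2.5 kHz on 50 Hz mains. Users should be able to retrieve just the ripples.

Best answer: You have two jobs, finding events and describing them, and the processing that helps with the first discards evidence needed for the second. An energy detector responds to any sufficient power in its range, including the fringe of a short-lived signal centred elsewhere. Describe that fringe and you misdescribe the signal.

Your band-passed files retain only the upper fringe of a 65 Hz burst, so they would give it a ripple's frequency. So would the original files, if you began searching at 80 Hz. Users requesting ripples would receive gamma too, with no way to tell from the table.

Treat a timestamp as evidence of energy in the band, with the peak still to be located. Extract a second of the original signal centred on it, apply a Stockwell transform, and seek the peak over 60–500 Hz when the filtered envelope is highest. Next find the minimum between 40 Hz and that peak. Its power should be under 0.8 times the peak's, and the peak should exceed half the power of the nearest maximum below the trough, throughout the envelope's half-maximum width. Those thresholds rest on little data, so calibrate them on events that you've inspected. Enter the measured frequency, and give anything under 80 Hz its own event type, gamma.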